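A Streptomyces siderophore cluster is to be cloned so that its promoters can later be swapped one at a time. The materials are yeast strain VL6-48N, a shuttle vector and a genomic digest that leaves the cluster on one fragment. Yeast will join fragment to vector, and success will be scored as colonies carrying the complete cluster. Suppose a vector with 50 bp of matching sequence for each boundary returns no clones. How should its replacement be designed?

Start from the two main ways a colony arises: the cut vector captures the cluster, or it closes empty. A useful design must favor the first and kill the second.

Short hooks probably recombine poorly because of their length, though sequence or placement could be responsible. Arms of 1 kb alone, however, leave much empty vector with such clusters.

Killing empty vector requires that reclosure restore expression of URA3 from the ADH1 promoter, making 5-fluoroorotic acid (5-FOA) lethal. Their gap tolerates only about 130 bp, so long arms cannot go there. Arms also work away from the tips, which leads to this order:

left arm – promoter – short linker with unique cut site – URA3 – right arm

Capture now replaces the whole cassette, and most clones are correct.

Accordingly, amplify 1 kb from each boundary of the cluster, preserving order and orientation, and assemble in a URA3-free backbone. Cut the linker, transform spheroplasts with vector and digest, and select for the backbone marker on 5-FOA. Because some background survives, begin promoter swaps with clones whose two ends and middle are confirmed by PCR.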